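When I repeat an experiment, what never gets retested? I've been reading about alpha-1-antitrypsin, a protein that can make blood cells release something that quiets inflammatory signalling. Only some commercial preparations do this, even at matched concentrations. The difference probably lies in whether manufacture frees a particular sulfur group.

Then there is the kidney enzyme used to detect fucose in sugar chains. It can make a chain's chromatographic peak disappear although no fucose is present, probably through a contaminating enzyme. In each case the experimenter reasons from the catalogue name, while the sample responds to the actual contents.

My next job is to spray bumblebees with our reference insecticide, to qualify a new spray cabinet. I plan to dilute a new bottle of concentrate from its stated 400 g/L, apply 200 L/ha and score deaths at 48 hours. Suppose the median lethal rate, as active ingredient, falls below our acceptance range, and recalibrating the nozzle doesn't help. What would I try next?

I'd have carried one supplier's figure unchallenged through every attempt, and an error that belongs to the stock survives any adjustment to the apparatus. My concentrate stands where those protein preparations do. If it is overstrength, the bees get more than I record, the lethal rate looks low, and I might reject a sound cabinet.

I needn't hunt for an obscure contaminant first, though. Pesticide content itself can exceed the label by a third or so, as well as fall short, and no nozzle calibration reveals that. I'll have three well-mixed portions assayed against a certified standard, checking recovery and agreement. I'll also freeze samples of each spray solution from the start, with spiked stability controls, and record deposits by weight. Once those samples are analysed, I can recalculate every rate as measured g/L times measured L/ha and compare with our range again.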